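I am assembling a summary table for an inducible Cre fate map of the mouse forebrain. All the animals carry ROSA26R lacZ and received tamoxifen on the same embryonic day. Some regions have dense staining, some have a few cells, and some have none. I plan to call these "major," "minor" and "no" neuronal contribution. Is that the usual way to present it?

Change the last category to "not detected under these conditions," and list the driver, pulse day and reporter. Real descendants go unstained whenever recombination fails or reporter expression is lacking.

Recombination deserves attention first, because the right driver gets ROSA26R working in the majority of adult forebrain neurons. Make sure Cre is active before your neurons are generated, delete any residual neomycin cassette from the driver, and shift tamoxifen a day in each direction.

If an empty region is central to your argument, also breed the driver to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, a neuronal reporter that is silent in progenitors. Examine both crosses at one age with the same dosing and section planes. Cells appearing only with Tau suggest that ROSA26R missed them. This seems to occur in Fgf8-CreER and Fgf17-CreER lineages, even in late gestation, without a known explanation. Results across labs are mixed and the evidence is qualitative, so run the comparison yourself and apply no correction factor.

Finally, co-stain the "minor" regions, since sparse label may include most of a rare subtype.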